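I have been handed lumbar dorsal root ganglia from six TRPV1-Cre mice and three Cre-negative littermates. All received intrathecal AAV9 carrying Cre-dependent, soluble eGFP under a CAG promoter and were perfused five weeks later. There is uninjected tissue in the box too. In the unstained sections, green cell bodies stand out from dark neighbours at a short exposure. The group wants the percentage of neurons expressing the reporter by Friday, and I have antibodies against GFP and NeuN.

A hasty count would get the denominator wrong. If I photograph only the greenest fields, or divide by every nucleus including the glia, the percentage will say little about the neurons in these ganglia.

Can I trust the protein for the numerator? I would doubt it if the virus carried a tag fused to a membrane channel such as GluCl. After intrathecal delivery, that signal can be so faint that even antibodies fail to separate positive neurons from negative ones. The count then shifts with the threshold and probably comes out low. In that case I would detect the tag's mRNA by amplified in situ hybridisation and set the cutoff with a negative-control probe.

But this is soluble eGFP, and the cells are already distinct without staining. There is plenty of protein, so ordinary immunostaining will do. My plan is as follows.

1. I will take spaced sections from the same lumbar levels in each mouse, so that I do not score a neuron twice.
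2. I will stain them for GFP and NeuN in one batch, including the uninjected tissue to show background.
3. I will choose fields in the NeuN channel and image them all with the same settings.
4. With the slides coded, I will outline about 300 or more neurons per mouse, taking those with a visible nucleus, and measure their green intensity.
5. I will put one cutoff in the gap between background and the bright cells, and apply it throughout.
6. I will divide positive neurons by all neurons scored in each mouse, then give the mean and spread across mice.
7. I will score the injected Cre-negative littermates identically, since uninjected tissue cannot tell me whether the vector leaks.

I can start with the antibodies we have and report the percentage of neurons that are GFP-positive.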